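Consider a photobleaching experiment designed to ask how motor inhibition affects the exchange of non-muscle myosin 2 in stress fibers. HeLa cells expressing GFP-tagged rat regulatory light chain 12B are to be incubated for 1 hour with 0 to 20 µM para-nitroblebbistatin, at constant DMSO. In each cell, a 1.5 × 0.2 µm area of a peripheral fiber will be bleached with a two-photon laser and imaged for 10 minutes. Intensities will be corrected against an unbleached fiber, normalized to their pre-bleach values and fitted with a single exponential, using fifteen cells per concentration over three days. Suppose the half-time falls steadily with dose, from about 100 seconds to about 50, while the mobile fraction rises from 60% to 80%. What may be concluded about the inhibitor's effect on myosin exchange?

Recovery in so small a region over tens of seconds is much slower than free diffusion, so it mainly reports replacement of fiber-bound molecules. Ten minutes covers at least six half-times, enough to define both plateaus.

The label is on a non-covalently bound light chain, which could in principle exchange without its heavy chain. To explain the result, however, that exchange would have to occur within a minute or two and accelerate with dose. Regulatory light chains bind tightly under physiological conditions and generally exchange much more slowly, while the inhibitor binds in the motor domain, away from the light-chain site. Whole myosin is therefore much the likelier moving species.

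Drug photochemistry is another possibility, since ordinary blebbistatin is fluorescent and phototoxic. The para-nitro derivative is photostable and essentially non-fluorescent, so it is unlikely to generate a twofold change. Gradual imaging losses and fiber dimming are largely handled by the unbleached reference.

The supported conclusion is that para-nitroblebbistatin dose-dependently accelerates myosin 2 exchange in these peripheral fibers. The apparent rate constant, ln 2 divided by the half-time, doubles from about 0.007 to 0.014 per second, and the share that fails to exchange within the observation period falls from 40% to 20% of the myosin present. This fits an inhibitor that holds the heads in a weak actin-binding state, although the experiment does not separate that direct effect from the accompanying loss of fiber tension.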